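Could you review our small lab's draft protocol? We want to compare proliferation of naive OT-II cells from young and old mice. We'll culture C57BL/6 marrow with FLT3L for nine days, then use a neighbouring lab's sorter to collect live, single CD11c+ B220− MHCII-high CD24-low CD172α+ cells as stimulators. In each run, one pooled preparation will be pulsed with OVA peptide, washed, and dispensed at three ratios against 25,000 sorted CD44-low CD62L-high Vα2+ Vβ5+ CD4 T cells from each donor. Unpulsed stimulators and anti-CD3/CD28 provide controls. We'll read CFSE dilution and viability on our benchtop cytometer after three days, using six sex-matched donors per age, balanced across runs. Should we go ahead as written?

I need a difference in CFSE dilution to reflect the age of the T cells, so the stimulus must be equivalent and the responders comparably naive.

My first concern is the identity of the stimulators. CD11c and MHCII alone would admit macrophages from a GM-CSF culture, but nine days in FLT3L yields mainly conventional and plasmacytoid dendritic cells. Excluding B220 and taking CD24-low CD172α+ cells selects the cDC2-like population, which primes CD4 cells well. C57BL/6 supplies the I-Ab that OT-II needs, and peptide pulsing bypasses antigen processing. Sorting may mature the cells, and some peptide will dissociate after washing, but both ages receive the same preparation within balanced runs. Three ratios make it unlikely that a saturating stimulus will hide a difference.

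The responders deserve more thought, because treating OT-II CD4 cells as uniformly naive and OVA-specific works best in young mice. With age, memory-phenotype cells and cells using endogenous receptor chains can accumulate. Here, though, the sort selects both naive phenotype and Vα2/Vβ5 expression, and input numbers are equal. Some cells could still carry a second α chain, but those expanded by environmental antigen should mostly be CD44-high and excluded.

Could poor survival of old cells masquerade as poor division? Viability is measured alongside CFSE, which reports division history directly. Three days should give several resolvable generations, unpulsed stimulators reveal background proliferation, and anti-CD3/CD28 shows whether any deficit persists without antigen presentation. Six donors per age could miss a subtle effect, but they are true biological replicates and a reasonable number for a substantial one.

I see little risk of a misleading age comparison in this design, and I would go ahead as written.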